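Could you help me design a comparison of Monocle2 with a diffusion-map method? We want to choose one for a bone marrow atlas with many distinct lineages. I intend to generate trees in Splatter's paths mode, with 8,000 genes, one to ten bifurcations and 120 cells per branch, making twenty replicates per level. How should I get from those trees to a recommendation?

Most people would worry that bigger trees leave each branch thinly sampled, but your fixed 120 cells per branch takes care of that.

I would look harder at the answer key, which records what you asked a generator to make. Unless the generator enforces that structure, its output may match the key less well as the request grows. Faithful analysis is then scored as error, most often in the tests you call hardest.

Here the key is the tree, and the output is the count matrix. Splatter changes expression from one waypoint to the next without steering away from existing branches. Methods link segments that happen to lie close together, so you could reject a good tool for a geometry that your marrow may not have. Limited evidence suggests that Monocle2's pseudotime is the more vulnerable.

These short-circuits multiply with bifurcations and penalize methods unequally, so measure them before scoring. Colour each embedding by true branch, and calculate the fraction of nearest-neighbour edges joining branches with no shared branchpoint. This diagnostic is sensible, though unvalidated. Compute it in normalized expression space too, since overlap everywhere points to the simulation, while overlap in one embedding points to that embedding.

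Base your main comparison on levels where such edges are rare, and report the others separately. Then repeat it with PROSSTT, checked identically and still at 120 cells per branch. Recommend a method only if it leads on well-separated trees from both simulators.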